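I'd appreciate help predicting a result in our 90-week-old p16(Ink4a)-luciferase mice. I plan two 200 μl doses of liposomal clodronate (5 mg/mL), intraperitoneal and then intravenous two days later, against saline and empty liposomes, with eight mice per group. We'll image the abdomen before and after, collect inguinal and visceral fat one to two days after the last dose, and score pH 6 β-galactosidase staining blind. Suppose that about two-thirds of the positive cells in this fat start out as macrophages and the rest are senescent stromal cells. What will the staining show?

I start with what each method relies on. The pH 6 stain was developed on cultured fibroblasts and detects abundant lysosomal enzyme, which macrophages also have, so it will count both populations in old fat. Liposomal clodronate is more selective, because a cell must swallow enough particles to accumulate a lethal dose.

Could senescent stromal cells do that too? They have enlarged lysosomes and some capacity for engulfment, but a large share would have to die within three or four days to change my reading. They take up liposomes far less avidly than macrophages, tend to resist apoptosis, and are little affected by leaked clodronate, which crosses membranes poorly and clears quickly. I expect that loss to be small.

I also wonder about access, since intravenous depletion works best in liver and spleen, where macrophages meet the blood directly. The intraperitoneal dose reaches visceral fat well, whereas inguinal fat is less accessible. Two doses of 1 mg each are substantial, though, and collection comes before much repopulation, so this should affect the depth of depletion more than its direction.

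I expect clearly less staining with clodronate than with saline or empty liposomes, which should look similar. Complete macrophage removal would leave about a third of the positive cells. As a rough estimate, 70–90% depletion would leave 40–55% of control in visceral fat, with a possibly smaller fall in inguinal fat. The remainder will be senescent stromal cells plus surviving macrophages, which F4/80 co-staining can distinguish. The drop would reflect macrophage removal, with the senescent stroma largely intact.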